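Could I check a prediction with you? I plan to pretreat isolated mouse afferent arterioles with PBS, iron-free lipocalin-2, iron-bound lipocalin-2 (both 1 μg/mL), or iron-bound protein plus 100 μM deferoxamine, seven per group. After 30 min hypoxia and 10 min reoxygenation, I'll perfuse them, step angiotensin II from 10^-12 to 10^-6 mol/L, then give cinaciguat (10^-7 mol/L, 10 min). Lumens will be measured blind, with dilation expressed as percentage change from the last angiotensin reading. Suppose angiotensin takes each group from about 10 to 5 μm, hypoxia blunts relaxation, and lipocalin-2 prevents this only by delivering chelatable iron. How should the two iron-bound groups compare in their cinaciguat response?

The comparison turns on whether deferoxamine removes the protective iron and whether the readout reports the resulting difference faithfully. Lipocalin-2 at 1 μg/mL is roughly 40 nM, so 100 μM deferoxamine is in more than a thousandfold excess. Since protection is assumed to require chelatable iron, that should be ample.

Percentage changes can mislead when starting diameters differ. A 2 μm widening is 50% from 4 μm but only 33% from 6 μm. Here, however, every group goes from about 10 to 5 μm, so the denominators and the room for dilation match. Small residual differences would shift the percentages only modestly, and reporting absolute diameters would reveal them.

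Deferoxamine could also protect vessels on its own, by limiting iron-driven oxidation, or alter the heme state of soluble guanylate cyclase, which matters because cinaciguat favors the oxidized or heme-free enzyme. To erase the contrast, such an effect would have to replace most of the lost protection. Substantial heme depletion is unlikely during a short exposure to a slowly permeating chelator, and the premise that added iron helps gives little reason to expect comparable benefit from removing it. A deferoxamine-only group would tighten the interpretation, but its absence does not change the prediction.

Iron-bound lipocalin-2 alone should therefore give the larger cinaciguat dilation. Adding deferoxamine should reduce the response to about the blunted level of the PBS and iron-free groups. For illustration only, recovery from 5 to 8 μm would read as 60%, against 20% for recovery from 5 to 6 μm.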